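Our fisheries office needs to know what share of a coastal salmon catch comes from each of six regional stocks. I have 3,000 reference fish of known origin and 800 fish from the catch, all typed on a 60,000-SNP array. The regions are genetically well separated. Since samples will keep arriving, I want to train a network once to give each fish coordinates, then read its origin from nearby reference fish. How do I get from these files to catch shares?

Fish from one stock share allele frequencies, yet differ from each other at thousands of markers. Your catch shares depend on a network that overlooks those individual differences, so train it to match copies of a fish whose alleles have been randomly changed.

Merely hiding calls seems safer, but leaves every visible genotype exact, which may let the network recognize individuals without learning their stock. That explanation is unproven. The practical cost can be around fourfold more misassignments, even with very heavy masking.

Begin by withholding a portion of each reference stock. Whenever a training fish enters a batch, create two views, each with its own two rates drawn uniformly between 0 and 0.99. At the first rate, turn homozygotes into heterozygotes and heterozygotes into either homozygote with equal probability. Keep the implausibly high rates. At the second rate, mask calls as a supplement. One-hot encode the result in four states, counting missing as one.

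Feed this to an encoder with two convolutional layers, three dense layers and a three-dimensional output of unit length. Take a fish's views as a and p, and each other fish as a negative n. Center each triple on (a+p+2n)/4, scale it by its longest centered vector, and minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), with the sum over negatives. Inspect the resulting sphere in an equal-area projection.

Assign withheld fish by their three nearest training neighbors. Because the advantage is uncertain for subtler structure, repeat across several seeds with all nine pairings of rate ceilings 0, 0.5 and 0.99, ignoring differences of about a point. Also remove shared sets of 20% of markers from groups of withheld fish and verify that missingness creates no clusters.

Then assign the unaltered catch genotypes the same way. Report each stock's fraction alongside the withheld confusion matrix, since misassignments bias those fractions.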